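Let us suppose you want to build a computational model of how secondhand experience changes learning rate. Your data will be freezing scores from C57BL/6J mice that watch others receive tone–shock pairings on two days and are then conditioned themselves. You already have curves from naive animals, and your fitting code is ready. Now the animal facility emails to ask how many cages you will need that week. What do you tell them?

Tell them the observers stay in their established groups. You might think a day alone would make a mouse a more eager spectator. In this strain, though, isolation from 24 hours before observation weakens subsequent conditioning, and your model would absorb that into its learning rate. So keep familiar cagemates together before and between sessions, controls included. Separate them only for procedures and a wait of about 15 minutes before testing. The evidence is still slight, and you can check it by varying housing and observation together and testing their interaction.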